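A tetramer is a four-armed probe that identifies T cells by gripping their receptors. In tumours, after vaccination against a self protein, it can miss cells that still respond to that protein. Their receptors are probably too few or too feeble for a lasting grip.

Virologists meet something similar with viruses that turn infected cells green. As the cells fuse and die, the glow fades, and a devastated culture can look mildly infected. In each case, impaired cells can lack the signal that would get them counted.

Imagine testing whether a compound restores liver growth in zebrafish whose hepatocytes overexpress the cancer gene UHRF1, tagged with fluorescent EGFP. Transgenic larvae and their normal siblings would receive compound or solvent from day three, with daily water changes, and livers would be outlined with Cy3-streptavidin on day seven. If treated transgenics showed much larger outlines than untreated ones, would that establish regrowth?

The measuring tool here depends on the health of what it measures, so sickness can pass for loss, and recovery for growth. Streptavidin binds the liver's natural biotin, the counterpart of the receptors and the viral glow. Untreated UHRF1 livers stop staining between days five and seven, probably through loss of hepatocyte functions, although their siblings' livers stain normally. A compound that merely preserved staining would appear to rebuild an organ.

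Uniform staining thus cannot establish regrowth. Fortunately, unlike the dying infected cells, these livers stay green. Compare treated and untreated transgenics by EGFP alone. To ask whether size returns to normal, first confirm that EGFP and streptavidin give matching areas in day-five transgenics. Only then set the transgenics' green outlines against the siblings' stained ones, and report any rescue of staining separately.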